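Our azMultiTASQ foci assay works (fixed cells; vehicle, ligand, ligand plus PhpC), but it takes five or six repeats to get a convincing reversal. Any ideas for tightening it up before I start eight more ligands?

First add a PhpC-only condition to every run. PhpC itself may raise azMultiTASQ counts, at least in pre-extracted cells and mainly in the cytoplasm, which would hide part of your reversal. Test whether the ligand's rise over PhpC alone is smaller than its rise over vehicle, both as a fold change and in foci added, since a higher baseline shrinks ratios by itself.

Staining variation between runs may also be swamping a modest PhpC effect. Stain all conditions together from one master mix, fix the imaging settings and count automatically. Then analyse log-transformed experiment means with run as a blocking factor. Try that on your existing data, as it may save repeats straight away.

Next, widen the window. A saturating ligand dose is hard for PhpC to oppose, so run one small grid with vehicle and three ligand doses around the half-maximal response against 0, 10, 20 and 40 µM PhpC added an hour earlier, checking viability.

Your data can also show where the noise is. If duplicate coverslips disagree, improve handling and image more fields, aiming for about 200 cells per condition. If days disagree, standardize seeding density and treatment times. Score nuclei and cytoplasm separately, use integrated DAPI to account for cell cycle shifts, and measure total intensity if foci merge.

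For the eight ligands, screen without PhpC first, then test reversal only on the active ones, each near its own half-maximal dose. Carry your current ligand as a reference and set the number of repeats beforehand, since repeating until it looks convincing inflates false positives.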